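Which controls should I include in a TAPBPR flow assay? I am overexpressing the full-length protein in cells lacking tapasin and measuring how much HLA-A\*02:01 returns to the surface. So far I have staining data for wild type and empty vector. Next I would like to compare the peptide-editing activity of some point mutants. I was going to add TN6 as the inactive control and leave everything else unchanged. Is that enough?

You also need a different membrane anchor. Expect full-length TN6 to rescue much like wild type: it loses binding to folded MHC-I but probably still chaperones newly made molecules. Your defective mutants could pass for the same reason. Replace the native transmembrane domain and tail with the HLA-G transmembrane domain, allowing TAPBPR to reach the surface. Test wild type and TN6 both ways, scoring fluorescence as (mutant − vector)/(wild type − vector). If the wild-type chimera rescues and chimeric TN6 scores near zero, compare your mutants in that backbone. Otherwise, do not interpret the signal as editing.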